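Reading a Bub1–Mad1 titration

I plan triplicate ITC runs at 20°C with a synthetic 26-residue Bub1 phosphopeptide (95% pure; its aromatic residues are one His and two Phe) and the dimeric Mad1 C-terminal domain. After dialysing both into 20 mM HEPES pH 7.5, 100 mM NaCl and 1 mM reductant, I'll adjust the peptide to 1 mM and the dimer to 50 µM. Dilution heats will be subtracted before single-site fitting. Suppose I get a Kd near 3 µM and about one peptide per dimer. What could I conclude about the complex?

Let's follow the peptide. It sits in dialysis, where some may escape, and then we set its concentration without useful absorbance at 280 nm. In the syringe, its phosphate should be stable at pH 7.5 and 20°C. Once injected, it meets 50 µM dimer, about 17 times the Kd, so early injections mostly bind and we get a well-defined transition.

Could two peptides really bind while we read one? Our nominal 1 mM would have to be 2 mM. Counterions, water and dialysis losses usually leave us with less peptide than we think, which raises the apparent stoichiometry. A plausible error of roughly 20–30% would shift Kd similarly, but would not turn two into one. Amino acid analysis or absorbance at 205 nm, with HEPES background dealt with, would tighten this.

Now we follow Mad1. Half its sites would have to be inactive to mimic this result, which is unlikely for a soluble, folded dimer kept in mild buffer with reductant.

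So we can conclude that one phosphopeptide binds per Mad1 dimer, with a Kd of about 3 µM under these conditions. That fits asymmetry, occlusion of the second site or strong negative cooperativity, although ITC cannot choose among them or exclude a much weaker second event.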